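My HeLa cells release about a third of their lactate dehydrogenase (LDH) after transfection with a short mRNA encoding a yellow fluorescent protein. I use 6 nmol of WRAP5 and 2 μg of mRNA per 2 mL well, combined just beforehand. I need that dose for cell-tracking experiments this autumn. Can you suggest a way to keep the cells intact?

Readings like yours probably arise when excess free peptide in a fresh mixture damages cell membranes. The same formulation can become much gentler with age and still express well, so mixing at the last minute may be working against you. Make your usual particles now and store them assembled at 4 °C for about a month. Because the evidence is limited, compare them with fresh particles on the same plate and blot. Switch if LDH release is lower, ideally well under 20% of maximum, and expression remains sufficient for tracking.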